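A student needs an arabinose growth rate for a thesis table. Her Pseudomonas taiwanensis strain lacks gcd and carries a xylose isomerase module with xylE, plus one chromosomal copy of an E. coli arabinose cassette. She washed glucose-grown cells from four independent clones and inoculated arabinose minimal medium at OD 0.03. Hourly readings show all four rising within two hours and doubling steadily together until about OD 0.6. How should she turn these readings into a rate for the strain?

Start from the cells that produce the signal. Let the starting OD be X0. The construct grows at rate μ after a lag L, while a small fraction f of mutants grows at rate m. For times after L,

X(t) = X0(1 − f)exp[μ(t − L)] + X0 f exp(mt).

If the construct barely grows, the second term eventually dominates. Mutants reach the inoculum's density at t = ln(1/f)/m. Supposing f is one in a million and m is 0.2 per hour, that takes about three days. Because mutants arise by chance, cultures take off at different times, and their slopes describe the mutants.

This can happen when an imported component is harmful. E. coli araE can impair arabinose growth in this background even in single copy under its native promoter, whereas araCBAD alone supports good growth. Long, uneven lags therefore call for retesting isolates, sequencing the cassette and rebuilding the change before adding transport or expression. Experience differs between labs, so check each strain's own curves.

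Here, every clone rose within two hours of leaving glucose. Rare mutants cannot take over that quickly. The second term is negligible, leaving

ln X(t) = ln X0 + μ(t − L).

The ordinary fit is therefore right:

1. Subtract the medium blank, and use readings within the photometer's linear range.
2. Plot ln(OD) against time for each clone.
3. Fit ln(OD) = a + μt over the straight stretch, stopping before growth slows.
4. Calculate the lag separately as L = (ln X0 − a)/μ.
5. Report the mean and standard deviation of μ and L across the four clones, with the medium and temperature. The doubling time is ln(2)/μ.

She can enter that rate as the rate of the strain she built. These curves give no reason to hunt for mutations or redesign the cassette.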